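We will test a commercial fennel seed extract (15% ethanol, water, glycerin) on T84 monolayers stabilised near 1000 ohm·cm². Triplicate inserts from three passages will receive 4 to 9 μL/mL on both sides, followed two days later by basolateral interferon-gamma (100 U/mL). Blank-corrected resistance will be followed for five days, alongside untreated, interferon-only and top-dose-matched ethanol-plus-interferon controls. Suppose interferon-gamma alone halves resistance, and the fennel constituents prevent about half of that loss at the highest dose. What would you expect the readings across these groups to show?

Transepithelial resistance reflects how tightly a monolayer restricts ion flow. Interferon-gamma lowers it over days by loosening tight junctions, and cell death would lower it too, so a week of solvent exposure deserves a quick calculation. At 9 μL/mL, an extract containing 15% ethanol gives about 0.135% ethanol, roughly 23 mM, and the lowest dose gives 0.06%. Damage to intestinal monolayers generally takes around a percent or more, and evaporation will reduce exposure further. Ethanol is therefore very unlikely to distort these readings, and the matched control covers the highest amount used.

Untreated inserts should stay near 1000 ohm·cm², and all groups should be close to that before interferon is added. Interferon-only inserts should decline over the following days to about 500, with the ethanol-plus-interferon group tracking them closely. The highest fennel dose should hold resistance at roughly 750, with lower doses probably falling between 500 and 750. That gap above the ethanol control would show partial protection of the barrier by the extract.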